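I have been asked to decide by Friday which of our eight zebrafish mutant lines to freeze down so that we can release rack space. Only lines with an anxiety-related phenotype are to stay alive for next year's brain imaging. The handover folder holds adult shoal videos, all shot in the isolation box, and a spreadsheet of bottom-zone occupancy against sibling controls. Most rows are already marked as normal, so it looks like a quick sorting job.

What does "normal" cover here? It covers only sheltered fish. A line that sinks to the floor when exposed could look ordinary in that box, so I might retire our best imaging candidate. Steady controls cannot settle it, since wild types may swim the same either way. I don't know how common this is, as the evidence comes from a single gene family, but I can check.

First I'll rescore all three thirds, because enclosure sends some mutants to the surface. Then I'll film every line and its siblings both boxed and uncovered on a table mid-room, with the same tank and water depth and similar brightness. Shoals of ten will get five minutes to adjust and ten on camera, in counterbalanced order.

Treating shoals as replicates, I'll estimate mutant minus wild type in each setting and compare those differences. A line gets frozen only if both settings' intervals exclude a worthwhile effect. Hits need an independent allele and an endurance check before imaging. On Friday I'll deliver a recording schedule and request an extension.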